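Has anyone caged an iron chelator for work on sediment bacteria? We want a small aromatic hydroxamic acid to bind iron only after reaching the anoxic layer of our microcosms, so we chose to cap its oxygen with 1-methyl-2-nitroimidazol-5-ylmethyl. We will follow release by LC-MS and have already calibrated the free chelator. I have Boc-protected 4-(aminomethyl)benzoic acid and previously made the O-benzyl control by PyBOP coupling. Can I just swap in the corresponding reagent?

That swap is likely to let you down. O-Benzylhydroxylamine is well behaved, whereas its nitroimidazolylmethyl counterpart is unstable, and fresh preparation is not a proven cure. Make the protected chelator, then cap it.

One hour with carbonyldiimidazole (1.5 equivalents) in dry THF, followed by 18 hours with hydroxylamine hydrochloride (2 equivalents), converts your acid to the hydroxamic acid. Isolate it and cool it to −5 °C in dry DMF. Add sodium hydride, wait 20 minutes, and add 5-chloromethyl-1-methyl-2-nitroimidazole, made from the alcohol. Begin with 1.0–1.1 equivalents of each and stir at room temperature for 18 hours. The chloride is a strong alkylating agent, and hydride in DMF can self-heat dangerously, so use small, unheated batches.

With your amine protected, fear of N-alkylation should not deter you. Around 70–85% O-alkylation is a guide, although it comes from a cinnamic compound and your benzamide needs a trial reaction.

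Look for an oxygen-bound methylene by carbon NMR and no color with ferric chloride. Finally, deprotect with TFA and triisopropylsilane in dichloromethane, and remove any uncapped chelator by HPLC.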